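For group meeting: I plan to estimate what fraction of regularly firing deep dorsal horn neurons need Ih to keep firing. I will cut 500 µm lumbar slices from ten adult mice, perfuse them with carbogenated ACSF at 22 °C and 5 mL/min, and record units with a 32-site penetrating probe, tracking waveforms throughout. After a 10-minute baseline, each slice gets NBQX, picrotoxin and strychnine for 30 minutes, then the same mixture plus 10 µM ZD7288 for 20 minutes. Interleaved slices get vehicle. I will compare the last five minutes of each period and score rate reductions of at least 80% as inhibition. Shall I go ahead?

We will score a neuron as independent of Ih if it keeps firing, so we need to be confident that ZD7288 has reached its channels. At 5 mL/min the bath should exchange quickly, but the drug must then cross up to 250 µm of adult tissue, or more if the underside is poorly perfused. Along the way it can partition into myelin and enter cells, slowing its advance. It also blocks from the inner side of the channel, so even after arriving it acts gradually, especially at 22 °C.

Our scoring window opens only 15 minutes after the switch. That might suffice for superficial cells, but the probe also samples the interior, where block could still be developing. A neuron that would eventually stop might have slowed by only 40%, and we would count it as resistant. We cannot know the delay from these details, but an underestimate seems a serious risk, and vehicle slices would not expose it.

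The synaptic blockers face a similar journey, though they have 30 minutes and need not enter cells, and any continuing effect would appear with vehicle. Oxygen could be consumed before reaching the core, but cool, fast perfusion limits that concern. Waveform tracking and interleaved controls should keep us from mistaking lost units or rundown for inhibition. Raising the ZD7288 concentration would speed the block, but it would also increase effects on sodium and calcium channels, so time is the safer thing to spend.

How much time to spend cannot be calculated from these details. It took an experiment on such slices to find that nearly complete block at 10 µM can require roughly 90 minutes, so even an hour may leave current behind. That figure is thinly supported, and we should treat it as a starting point.

We also need to ask whether our readout can distinguish a resistant cell from an incompletely blocked one. Both could keep firing at a steady rate, so a flat rate plot would settle nothing. Measuring Ih directly would. In a few neurons at the probe's depth, with the same temperature and flow, we will repeat 1.5-second voltage steps from −60 to −130 mV and see when the slowly developing inward current has almost disappeared.

We should plan on 90 minutes of ZD7288 in the synaptic blockers, with equally long vehicle recordings, and score the last five minutes. If the clamped current is still declining by then, we will move the window later.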